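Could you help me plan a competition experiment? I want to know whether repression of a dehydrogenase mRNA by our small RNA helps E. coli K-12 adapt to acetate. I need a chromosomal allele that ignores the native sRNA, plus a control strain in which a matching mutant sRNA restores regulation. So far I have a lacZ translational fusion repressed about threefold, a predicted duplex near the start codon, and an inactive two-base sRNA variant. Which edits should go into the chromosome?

The usual choice is to edit the two opposing bases in the predicted duplex, but that assumes the sRNA segment binds only there. If it also binds elsewhere on this mRNA, your supposedly unregulated allele may stay repressed and your control may never regain regulation. Equal fitness would then tell you little. Settle the edits in the fusion first.

1. Look for every site. Compare the 10–15 sRNA nucleotides surrounding your mutation with the full leader and early coding sequence, permitting wobble pairs. Repeat with the best hit masked, then inspect manually. Retain short matches, even far from the start codon.

2. Sketch each duplex and mark the bases facing the two sRNA substitutions.

3. Design complementary changes at each site that leave the Shine-Dalgarno core, start codon and local structure intact.

4. If there are two sites, make a fusion for each and a combined fusion with all four changes.

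5. In a strain lacking the native sRNA, assay these and the unedited fusion with empty vector, wild-type sRNA and variant. Fold repression is vector activity divided by activity with sRNA, calculated within each fusion because edits can shift basal expression.

6. Choose the edits that both escape the wild type and respond to the variant. If only the combined fusion responds well to the variant while escaping the wild type, both sites contribute. If each singly edited fusion responds to both sRNAs, they are probably redundant. Either way, edit both. If one site switches cleanly, it is enough.

7. Verify the switch by gel shift, comparing both sRNAs on the edited RNA. If nothing switches, investigate misfolding, a mistaken prediction or indirect control before making strains.

8. Move the validated edits into the chromosome and run your competitions, checking basal expression because a shift could itself affect fitness.

Evidence that rescue can require both sites is thin, so let this panel decide for your gene.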